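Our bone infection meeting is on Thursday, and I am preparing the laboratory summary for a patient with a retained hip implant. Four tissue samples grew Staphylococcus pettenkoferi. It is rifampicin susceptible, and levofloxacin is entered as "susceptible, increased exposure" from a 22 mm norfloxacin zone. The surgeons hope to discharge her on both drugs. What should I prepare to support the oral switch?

Get a levofloxacin minimum inhibitory concentration before endorsing the switch. A 22 mm zone passes the 17 mm screen, yet lies far beneath this species' customary 36 mm, in a range where resistant isolates occur. That warning rests on few observations, but inactive levofloxacin would leave rifampicin unprotected against emerging resistance.

Change the entry to pending, alert the surgeons, and request broth microdilution now. Under EUCAST version 15, a value of 1 mg/L or less supports levofloxacin at increased exposure. Anything higher needs confirmation by gradient strip and a different companion drug.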